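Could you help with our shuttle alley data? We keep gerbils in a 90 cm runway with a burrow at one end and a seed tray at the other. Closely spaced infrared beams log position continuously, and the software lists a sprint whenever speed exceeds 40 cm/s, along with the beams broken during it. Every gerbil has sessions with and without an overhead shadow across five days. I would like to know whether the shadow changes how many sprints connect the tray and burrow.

Go back to the continuous beam log, because the sprint list may omit the very places you care about. A gerbil has to gather speed on leaving the tray and lose it before stopping in the burrow. A full crossing may therefore exceed 40 cm/s only in the middle or near one end. If the shadow shifts that fast section, the list will suggest a new route even when the journey is unchanged.

1. Combine pieces of the same sprint, trying gaps under 0.8 s as your rule. Take sprint counts, speeds and durations now.

2. Retrieve the positions from one second before each sprint starts until one second after it ends. Graph position against time, coloring the earlier, fast and later sections differently.

3. Classify the sprint alone and then the whole excerpt as burrow, tray, both or neither. Use the excerpt to answer your question, and separate tray-to-burrow trips from the reverse before calling anything a retreat.

4. Test the added time, since one second is only a first guess for this alley. Find where sprint-aligned speed settles to baseline, film some sessions to confirm it, and redo the labels with half and twice your chosen value.

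5. Draw sprint-free excerpts of the same length from the same gerbil, stimulus period and starting zone. These show how many crossings you would pick up just by watching longer. Flag excerpts that run into another sprint or a shadow onset.

6. For each classification, fit the multilevel multinomial model log[P(category)/P(neither)] = shadow condition × day + gerbil-specific intercept and day slope. Compare conditions through predicted probabilities, as a rare reference category can make coefficients misleading.

Present both results. One tells readers where along the alley the gerbils run fast, and the other tells them which journeys contain those runs.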